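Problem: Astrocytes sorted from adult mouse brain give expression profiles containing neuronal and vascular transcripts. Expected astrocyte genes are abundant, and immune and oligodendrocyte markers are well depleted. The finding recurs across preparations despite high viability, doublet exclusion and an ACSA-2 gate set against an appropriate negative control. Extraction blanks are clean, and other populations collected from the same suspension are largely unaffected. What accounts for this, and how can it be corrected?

The likeliest cause is a gate that includes ACSA-2-intermediate events. Collecting everything above the negative control captures both bright astrocytes and a dimmer population carrying neuronal and endothelial RNA. Its exact makeup is uncertain, but anucleate debris can look viable because it has no nucleus to take up the dead-cell dye. Clean blanks and largely unaffected neighbouring populations argue against reagent contamination or free RNA.

A second possibility is fragments remaining attached to the astrocytes. Their processes wrap synapses and vessels, and these pieces add too little size to fail a doublet gate. Less likely, intact vascular cells are entering as tight doublets.

First, draw separate high and intermediate gates, using their distinct forward and side scatter profiles to place the boundary. Keep your existing exclusions and collect only the high population, with the same criteria across groups. This alone can leave both signals very low. Compare old and new gates with unsorted cells from one suspension by qPCR for Snap25, Cldn5, Rgs5 and Slc1a3. Expect lower yield, possibly including loss of dim astrocytes.

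If contamination persists, add a cell-permeant DNA dye such as Hoechst 33342, plus CD31 and PDGFR-beta antibodies, then sort a few hundred events onto a slide and stain for synaptophysin. Single nucleated astrocytes with synaptic or vascular patches indicate attached material, events without nuclei indicate debris, and two nuclei indicate doublets.

Then gate on nucleated events with single-cell DNA content and exclude those positive for CD31 or PDGFR-beta. Adding Thy1 to the exclusion channel can help remove events carrying neuronal membrane. Use papain with DNase for about 30 minutes at 37°C, gentle but complete trituration and a density debris removal step, checking that your exclusion epitopes survive digestion.

If that is insufficient, sort nuclei using SOX9 or an Aldh1l1-driven nuclear tag, with NeuN exclusion. This strips away attached material at the cost of cytoplasmic RNA. RiboTag is less helpful because it has its own neuronal background.

For existing data, flag neuronal and vascular genes, check whether contamination differs between groups or tracks each sample's fraction of intermediate events, and confirm important hits by RNAscope with an astrocyte marker.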